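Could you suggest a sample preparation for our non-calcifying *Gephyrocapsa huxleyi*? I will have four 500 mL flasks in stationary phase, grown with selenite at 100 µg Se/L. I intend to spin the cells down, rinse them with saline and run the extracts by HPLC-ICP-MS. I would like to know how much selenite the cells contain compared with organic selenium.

Split each flask, because your answer depends on the rinse. Saline alone leaves more extract selenite than saline with phosphate, while organic selenium changes little.

Wash one half three times by centrifugation in ice-cold 0.6 M NaCl, 2.38 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Treat the other half identically without phosphate. The extra selenite removed is probably external, although neither treatment shows where it was. Publish both sets of values, and describe the phosphate result as putative, wash-resistant selenite instead of "intracellular" selenite.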